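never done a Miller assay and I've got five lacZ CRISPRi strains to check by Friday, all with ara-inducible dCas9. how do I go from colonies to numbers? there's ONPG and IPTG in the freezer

You need one overnight and about five hours, so start tonight to leave room for a repeat.

- Grow three colonies per strain in LB with antibiotics, plus a non-targeting control (or the Lac-positive parent).
- Make Z buffer (60 mM disodium phosphate, 40 mM monosodium phosphate, 10 mM KCl, 1 mM magnesium sulfate, pH 7) and 1 M sodium carbonate. On the day, add 50 mM beta-mercaptoethanol to the buffer and prepare 4 mg/mL ONPG.
- Dilute cultures 1:500 into LB with antibiotics and 1 mM IPTG, without glucose or arabinose. Both sugars can dampen lac expression, and the uninduced promoter may leak enough dCas9 for strong knockdown.
- At OD600 around 0.5, chill and record the OD.
- Mix 0.1 mL culture, 0.9 mL Z buffer, 25 µL 0.1% SDS and 50 µL chloroform in the hood. Vortex for ten seconds and warm to 28°C. Include an LB blank.
- Add 0.2 mL ONPG and start timing. At pale yellow, add 0.5 mL carbonate and note the time.
- Spin and read the supernatant's A420, aiming for 0.2 to 0.8.

Miller units are 1000 × A420 / (minutes × mL culture × OD600), and fold repression is control divided by knockdown.

Controls should yellow within minutes, while strong knockdowns may need an hour or more. Leak varies by construct, so if every guide is weak, repeat with 0.002, 0.02 and 0.2% arabinose, added an hour before IPTG to give dCas9 a head start. Use the lowest effective dose that keeps the control high.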